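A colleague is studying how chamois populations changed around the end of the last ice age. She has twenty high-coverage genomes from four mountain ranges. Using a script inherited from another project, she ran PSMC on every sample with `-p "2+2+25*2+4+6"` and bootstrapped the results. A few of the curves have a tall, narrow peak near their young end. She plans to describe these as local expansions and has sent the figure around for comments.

The expansions are not yet supported. Her script splits the first interval, which removes false peaks from some genomes but can create them in others of the same species. Bootstrapping under that same pattern cannot rule this out.

She should add `"4+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` for every animal, with other settings fixed, and overlay the three fits. The unsplit run matters most here, since two split runs could agree on an artifact. A narrow peak missing from any fit is probably spurious.

For each chamois, she should divide each recent interval's size by that of its higher neighbor and select the pattern with the least extreme spike. There is no validated threshold. Broad rises should not count against a pattern, and a spike present in all three leaves that period unresolved.

She should then check agreement in older history and within ranges, bootstrap the chosen fits, and report her rule, choices and alternatives. Regional differences must also hold under a common pattern. Because smoothness does not prove accuracy, she should cross-check with SMC++ and avoid interpreting roughly the last thousand generations.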